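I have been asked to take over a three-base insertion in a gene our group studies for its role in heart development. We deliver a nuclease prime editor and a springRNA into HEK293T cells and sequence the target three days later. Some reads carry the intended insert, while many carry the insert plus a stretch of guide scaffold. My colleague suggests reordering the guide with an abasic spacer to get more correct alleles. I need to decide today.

My question is whether preventing scaffold copying will give me more correct alleles or just fewer wrong ones. I know where that distinction causes trouble. In injected zebrafish embryos, the spacer suppresses scaffold-containing products without detectably increasing exact ones. The edited reads look cleaner, yet the usable fraction of all reads barely moves. For embryos, I would switch to a pegRNA with roughly 13 nt of homology and expect several times the yield.

Our edits are made in HEK293T, though. Cultured human cells are where the spacer does help produce exact insertions, and scaffold copying is the very fault our reads show. The embryo caveat does not apply, and my colleague's suggestion is sound.

I will order the same springRNA with the abasic spacer between the scaffold and the insert template. Then I will transfect the old and new guides side by side, harvest on day three as usual, and divide exact reads by total reads to see how large the gain is at our site.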